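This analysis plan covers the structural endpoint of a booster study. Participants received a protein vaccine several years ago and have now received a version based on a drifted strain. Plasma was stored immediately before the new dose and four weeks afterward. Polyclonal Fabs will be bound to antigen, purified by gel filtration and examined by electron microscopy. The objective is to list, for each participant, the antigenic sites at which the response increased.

Both visits will be mapped against the original and updated antigens in separate reactions, giving four datasets per participant. The updated antigen alone could undercount responses, because avidity allows weakly binding memory cells to be recalled even when their monovalent Fabs cannot stay attached through purification. Those Fabs may remain on the original protein.

Each reaction will contain 10 µg of antigen and about 500 µg of digested IgG, held at room temperature for 16–20 hours. Grids will be stained after a short, fixed interval from gel filtration. We will classify 100,000–400,000 particles per dataset in three dimensions and estimate occupancy from side views.

A site will count as boosted if it appears or increases between visits on either antigen. Every comparison will use that same antigen's baseline, since antibodies from the first vaccination may persist. Occupancy will not be interpreted as titer, and unobserved sites will be recorded as undetected.

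How often closely related strains give different maps is unknown. Gains confined to the original antigen will therefore be checked by competition assays on paired plasma.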